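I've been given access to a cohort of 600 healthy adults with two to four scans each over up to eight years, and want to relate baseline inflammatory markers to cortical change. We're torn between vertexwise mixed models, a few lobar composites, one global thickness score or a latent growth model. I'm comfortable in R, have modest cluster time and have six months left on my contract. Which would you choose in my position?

I'd use a few lobar composites in linear mixed models. They retain some regional information, run in seconds and leave you time to write. Global thickness makes a good secondary outcome, or the primary one if you expect a diffuse effect. Expect its change to be about as reliable as a typical region's, or slightly more so, because averaging shrinks true differences in thinning along with scan error.

In lme4 with lmerTest, start with thickness ~ time * (marker + baseline_age + sex) + scanner + (1 + time | id), using exact years since baseline and centred age. The time by marker term is your test. Prespecify one log-transformed marker or composite, apply Holm correction across four or five bilateral lobes, and add BMI and smoking, with their time interactions, in a second model. Check sensitivity to excluding CRP above 10 mg/L, and whether inflammation predicts dropout. If the fit is singular, remove the intercept-slope correlation first.

Vertexwise models are better if location is the main question, but cost more in checking and multiple comparisons. Latent growth models earn their place for mediation or a latent inflammation factor, but otherwise give much the same answer and are more awkward with irregular visits.

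Find out this week whether the scans have been longitudinally processed and checked. Doing that for roughly 1,800 scans could consume half your contract.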